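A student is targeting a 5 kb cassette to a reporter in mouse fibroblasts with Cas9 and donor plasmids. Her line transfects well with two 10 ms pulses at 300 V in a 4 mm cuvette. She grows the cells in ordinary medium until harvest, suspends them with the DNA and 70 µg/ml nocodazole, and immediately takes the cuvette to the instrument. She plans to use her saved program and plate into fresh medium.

Question 1: When does nocodazole call for a gentler pulse?

Answer: It does after overnight arrest, which sensitizes fibroblasts enough that 300 V can kill most, making 250 V the safer start.

Question 2: Does that apply here?

Answer: No. Her cells first meet the drug in the cuvette, so they have not been arrested.

Question 3: How should she proceed?

Answer: She should use 300 V as planned. Cuvette dosing may boost apparent knock-in severalfold, but findings differ among labs, so she should check it against matched DMSO.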